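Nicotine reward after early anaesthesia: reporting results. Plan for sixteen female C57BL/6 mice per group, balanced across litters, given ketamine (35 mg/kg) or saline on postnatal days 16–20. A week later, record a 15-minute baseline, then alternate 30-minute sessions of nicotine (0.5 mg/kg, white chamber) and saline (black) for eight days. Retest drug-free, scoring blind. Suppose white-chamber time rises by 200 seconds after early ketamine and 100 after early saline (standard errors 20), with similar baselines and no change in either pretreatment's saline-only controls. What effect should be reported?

The obvious reading is that early ketamine strengthens nicotine place preference. The gain is 200 seconds against 100, a difference of 100 seconds. Combining the two standard errors gives about 28 seconds for that difference, so the 95% confidence interval is roughly 40 to 160 seconds and p is around 0.001.

The main thing that could undo this is that nicotine is always paired with white, which mice tend to avoid. If early ketamine altered anxiety or habituation, those mice might spend more time there on retest regardless of nicotine. That explanation predicts different baselines, or a drift towards white in ketamine-pretreated mice conditioned only with saline. Neither occurs. Both pretreatment groups start alike, and repeated handling and chamber exposure move neither control group. The test is also drug-free, so acute nicotine effects on movement cannot account for the score, while litter balancing and blind scoring guard against family and observer effects.

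The straightforward reading therefore holds. Report that ketamine on postnatal days 16–20 increased the nicotine-conditioned gain in white-chamber time by about 100 seconds, approximately doubling it, in young female C57BL/6 mice conditioned with 0.5 mg/kg nicotine. Show the individual changes for all four groups, with the pretreatment-by-conditioning interaction as the formal test.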